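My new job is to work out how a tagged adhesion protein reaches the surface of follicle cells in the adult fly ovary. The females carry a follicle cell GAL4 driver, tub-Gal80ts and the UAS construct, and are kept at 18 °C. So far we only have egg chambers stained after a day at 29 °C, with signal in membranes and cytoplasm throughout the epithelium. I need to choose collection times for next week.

Staining builds up once warmth inactivates Gal80ts, and cells need not become positive together. In wing discs, two hours can give isolated cells with new Notch still in perinuclear endoplasmic reticulum puncta. Waiting for strong expression could therefore cost me the beginning of the route.

I will try two hours, search full-depth stacks at high magnification, and check puncta against Calnexin. Then I will return flies to 18 °C and sample hourly for a single-cell chase. I cannot assume ovaries match discs, so I will lengthen the warming if nothing appears and shorten it if labelled cells adjoin.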